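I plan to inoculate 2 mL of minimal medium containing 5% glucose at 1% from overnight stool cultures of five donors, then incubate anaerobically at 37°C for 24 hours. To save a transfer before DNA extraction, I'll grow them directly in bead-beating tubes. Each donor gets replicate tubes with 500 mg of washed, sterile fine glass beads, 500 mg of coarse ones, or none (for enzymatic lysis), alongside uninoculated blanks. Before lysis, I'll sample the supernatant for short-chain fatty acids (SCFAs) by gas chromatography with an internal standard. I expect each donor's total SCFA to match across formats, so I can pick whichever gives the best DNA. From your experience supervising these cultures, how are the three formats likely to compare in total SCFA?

I have no supervising experience to draw on, but let's work out what would limit these cultures. Five percent glucose is about 280 mM, enough to yield far more acid than an ordinary minimal medium can buffer. So fermentation will probably stall from low pH with sugar left over, and anything that delays that stall could change total SCFA.

Could the beads distort the measurement itself? They displace about 0.2 mL, but you still add 2 mL of medium, so the concentrations are comparable. Small acids barely stick to glass, and your internal standard and blanks cover injection variation and background. Lysis comes after sampling, so that can't matter.

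But the beads are there throughout growth. If the fine ones are 0.1 mm across, 500 mg offers roughly 120 square centimetres, against 12 for 1 mm beads. That is a lot of attachment surface, with sheltered pores that could favour different organisms. And if they're soda-lime glass, that surface trades sodium and calcium for protons. Washing removes loose alkali, but acid can draw out more. Leaching just ten nanometres from the fine beads would neutralise roughly a millimolar of acid, which is modest but favours further fermentation. Your blanks never acidify, so they wouldn't reveal the full effect.

Both effects grow with surface area, so I wouldn't count on matching totals. I'd expect fine beads to give the most SCFA, with coarse beads closer to the bead-free tubes, though experiments with inert particles have given mixed results. The size of the gap is uncertain, and a shift towards lactate could alter that order in some donors. The tube with the best DNA might also have grown a different community.

I'd grow everything without beads, sample the supernatant, and only then pour the beads into the same tubes. You still save the transfer.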